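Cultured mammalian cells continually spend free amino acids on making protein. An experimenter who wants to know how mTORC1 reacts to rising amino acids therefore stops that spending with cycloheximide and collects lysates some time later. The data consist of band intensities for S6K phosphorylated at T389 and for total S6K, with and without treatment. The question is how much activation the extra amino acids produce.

The right design follows from what sets the band intensity.

1. S6K phosphorylation reflects both stimulation by amino acids and restraint by inhibitors. One inhibitor is GATOR1, which requires NPRL2.

2. If NPRL2 is made at rate s and degraded with rate constant k, its amount follows dN/dt = s − kN. Any complete translation block sets s to zero, giving N/N₀ = e^(−kt) = 2^(−t/half-life).

3. Insert 15 minutes, the approximate half-life of the tagged, overexpressed protein. The predicted loss is about a fifth by 5 minutes and three quarters by 30. Restraint may thus weaken just as amino acids build up, and a single band cannot apportion the two effects.

4. Ordinary controls cannot do so either. Rapamycin silences both routes, while proteasome inhibition raises NPRL2 but moves it into the nucleus and reduces amino acid recycling.

5. It follows that amino acids should be raised without shutting off synthesis. Starve cells for 50 minutes, with dialyzed serum if required. Add warm, pH-neutral amino acids, including glutamine, to normal medium concentrations at constant serum and glucose. Lyse after 10 minutes and compare phospho-T389/total S6K against starved cells given a mock addition.

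6. Where a block is indispensable, N must be measured, because endogenous NPRL2 may be stabler within GATOR1 and starvation may alter turnover. Sample treated and vehicle cultures at 0, 5, 10, 15 and 30 minutes for NPRL2, phosphorylation and intracellular amino acids. Use an antibody checked against depleted cells, or tag the endogenous gene.

7. Taking logarithms gives ln N = ln N₀ − kt. Regress the natural logarithm of loading-normalized NPRL2 on time, and obtain the half-life as −0.693/slope.

8. An amino acid interpretation requires a period when amino acids and phosphorylation have risen while N has not yet fallen. Otherwise, claim only an effect of inhibiting translation.

The same reasoning covers other unstable inhibitors, such as REDD1, so even that period is not conclusive. NPRL2 loss has not been established as a cause of activation, leaving the size of the bias unknown, and amino acid buildup may still contribute.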